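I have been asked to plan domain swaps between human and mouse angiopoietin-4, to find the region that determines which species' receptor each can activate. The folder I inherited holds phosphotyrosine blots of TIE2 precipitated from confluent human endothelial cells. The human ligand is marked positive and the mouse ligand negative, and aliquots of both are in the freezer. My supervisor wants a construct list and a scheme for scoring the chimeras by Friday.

Each of these bands was made by pooling TIE2 from every part of the cell. In a monolayer, though, angiopoietins activate the receptor at junctions, and a weak one may manage only scattered puncta. If a tenth of the baseline signal tripled, I would see 1 + 0.1(3 − 1), or 1.2-fold. Mouse angiopoietin-4 can activate junctional TIE2 despite a flat blot, so I could spend months mapping a species barrier that isn't there. I need to retest both parents first.

I will grow the cells to confluence on coverslips and give each ligand for an hour, titrating from a few hundred ng/mL. Alongside them go vehicle, angiopoietin-1 for activation, and angiopoietin-2 for recruitment with little activation. After fixing, I will stain total TIE2, phospho-Tyr992 TIE2 and nuclei, and lock the microscope at unsaturated settings.

Someone else should code the slides. I will pick cells at random and draw several hundred contacts per condition with the phospho channel off. The deciding number is phospho-TIE2 over total TIE2 inside each contact, both corrected for background, since merely gathering receptor could brighten a junction. I need at least three independent runs, each counting once, and the vehicle scatter will tell me how small a rise I can detect.

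If the mouse protein reliably exceeds vehicle while a parallel blot stays flat, it is a weak junctional agonist. The project then concerns signaling strength, and the chimeras need both readouts. It stays negative, for these conditions, only if imaging shows nothing and the controls behave.

The imaging evidence covers only a few ligands in overexpressing umbilical vein cells, with no universal cutoff. I will therefore log cells, lots and doses, check specificity by knockdown, and look for TIE2-dependent lumen enlargement in spheroids in fibrin. A nonreducing gel could point to poor oligomerization, though it would not prove the cause. Friday's construct list will be provisional.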